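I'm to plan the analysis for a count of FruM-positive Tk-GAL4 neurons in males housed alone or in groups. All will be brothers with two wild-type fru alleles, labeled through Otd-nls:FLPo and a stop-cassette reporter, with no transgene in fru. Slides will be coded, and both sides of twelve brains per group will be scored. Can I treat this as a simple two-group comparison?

Scorer bias comes to mind first, but the coded slides cover it.

Intersectional labeling does make me ask whether the genetics could alter the cells being counted. When a stock brings in a different allele of the gene that specifies them, apparently equivalent animals may not be equivalent. With these neurons, fru^M gives females a full set over fru^4-40 but an incomplete one over wild type, and the fru^FLP labeling allele is itself hypomorphic.

For that to trouble me, something would have to alter the fru locus. Nothing here does. These males splice their own two normal copies, and the recombinase is elsewhere, so there are no hidden fru genotypes to separate.

I'll average the two sides of each brain, treat each fly as one replicate, and report the difference between housing groups with its confidence interval.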